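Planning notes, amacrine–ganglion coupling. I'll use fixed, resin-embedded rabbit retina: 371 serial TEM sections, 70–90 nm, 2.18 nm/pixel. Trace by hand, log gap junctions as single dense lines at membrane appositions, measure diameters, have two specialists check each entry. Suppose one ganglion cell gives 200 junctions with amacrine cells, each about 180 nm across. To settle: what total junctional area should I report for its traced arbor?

At 2.18 nm/pixel, the roughly 2 nm gap within a gap junction is unresolved, which is why the junction appears as a single dense line. Could an obliquely cut adherens junction look the same and inflate the count?

An adherens junction has a cleft of roughly 20 nm, about nine pixels here, with fuzzy cytoplasmic plaques on both sides. A whole gap junction, including both membranes, is only about 15–20 nm thick. Tilt within a 70–90 nm section can obscure an adherens cleft, but it does so by smearing the membranes and plaques into a wider, diffuse band. It cannot compress them into a thin, sharp line where two membranes converge. A 180 nm contact will also usually span two or three sections, giving both checkers more than one view. Misidentification is therefore unlikely to contribute much to the total. If anything, oblique viewing makes real gap junctions harder to recognise, so the count will be conservative. Keep the scoring criterion as planned.

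For the area, treat each junction as a disc with a diameter of 180 nm, or a radius of 0.090 µm.

Area per junction = π × (0.090 µm)² ≈ 0.0254 µm².

Total area = 200 × 0.0254 µm² ≈ 5.1 µm².

With the real measurements, take each junction's greatest extent across its serial profiles as its diameter, calculate its area, and sum the individual areas. This allows for larger junctions contributing disproportionately.

**Report about 5 µm² of amacrine–ganglion gap junction area for the traced arbor**, from 200 identified junctions, assuming circular plaques.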